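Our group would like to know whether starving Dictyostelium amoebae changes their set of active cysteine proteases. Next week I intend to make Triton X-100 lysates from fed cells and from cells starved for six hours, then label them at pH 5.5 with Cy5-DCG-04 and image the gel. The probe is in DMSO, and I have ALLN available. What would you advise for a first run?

Start with probe that has stood for 1 h in 10 mM NaOH and 10% DMSO. Straight from stock, this ethyl ester labels more than active cysteine proteases in ring-stage Plasmodium falciparum Triton extracts, where base improves its specificity. The gain hasn't been established for amoebae, so include untreated probe once, to confirm that treatment spares the inhibitor-sensitive bands and fades the others. Use each probe at 1 µM for 1 h, with and without a 30 min ALLN pretreatment at 10 µM. Compare fed and starved cells only on the bands that ALLN eliminates.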